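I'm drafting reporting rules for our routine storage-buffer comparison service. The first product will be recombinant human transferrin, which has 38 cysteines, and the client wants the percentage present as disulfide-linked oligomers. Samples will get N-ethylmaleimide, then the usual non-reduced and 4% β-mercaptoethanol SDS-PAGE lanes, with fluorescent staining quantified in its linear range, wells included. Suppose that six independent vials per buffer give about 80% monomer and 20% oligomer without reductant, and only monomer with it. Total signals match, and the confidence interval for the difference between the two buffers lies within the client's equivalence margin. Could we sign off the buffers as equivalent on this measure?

Comparing non-reduced and reduced lanes measures disulfide-linked oligomers provided that SDS separates noncovalent assemblies, sample preparation creates no new links, and all the protein is counted.

Transferrin's 38 cysteines normally form 19 intrachain disulfides, which could scramble during denaturation. That exchange is driven by free thiols, however, and N-ethylmaleimide caps them beforehand. Leftover reagent will not compromise the reduced lane, because 4% β-mercaptoethanol is about 0.57 M, far above usual alkylator concentrations and the protein's disulfide content.

A heavily disulfide-bonded protein might also stay folded enough in SDS to preserve noncovalent oligomers, which would then disappear on reduction and be misassigned. Transferrin, though, is a soluble, single-chain protein that ordinarily runs as a monomer under denaturing, non-reducing conditions. Its intact disulfides make it migrate somewhat faster, but that shift is too small to confuse monomer with dimer. There are also no native interchain bonds to complicate the assignment. Complete conversion to monomer on reduction therefore supports disulfide linkage and argues against appreciable non-reducible cross-linking.

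Large aggregates could escape measurement, or oligomers could stain differently from monomer. Including the wells, working in the linear range and recovering matching total signals leave little room for either to distort a 20% fraction materially.

Finally, the comparison rests on six independent vials per buffer, and the confidence interval lies within the client's margin. This is positive evidence of equivalence, with vial-to-vial variation included.

The risk of a misleading equivalence result is low. The buffers can be signed off as equivalent in disulfide-linked oligomer content, at about 20% each, within the client's margin and under the storage conditions tested.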